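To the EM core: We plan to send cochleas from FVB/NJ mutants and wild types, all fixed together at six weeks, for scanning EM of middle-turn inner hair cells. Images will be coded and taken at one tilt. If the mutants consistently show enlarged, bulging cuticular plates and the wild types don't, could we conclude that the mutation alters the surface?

Reply: You would be judging by external form, which overcounts whenever something unrelated produces the same form. Air pockets, for example, add false spots to gas-detector maps of radioactive particles.

The known mimic in FVB/NJ is the normal plate itself, which can broaden and develop a knob by about four months and so resemble pathological swelling. That requires older animals than yours. At one to two months, wild-type plates look regular, and both of your groups fall within that window.

So yes, that result would support an abnormal surface caused by the mutation. Send the samples for standard scanning EM, and report affected cells as a fraction of those examined in each mouse.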